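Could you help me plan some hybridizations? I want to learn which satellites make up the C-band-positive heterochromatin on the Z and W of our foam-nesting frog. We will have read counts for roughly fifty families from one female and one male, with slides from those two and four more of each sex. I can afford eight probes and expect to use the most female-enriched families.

Commit only four probes initially. A major component of W heterochromatin can have a ratio near 1 because shared autosomal copies swamp the difference. Counts also miss differences in location, and the leading family may just be an autosomal polymorphism. There is little more than one Physalaemus ephippifer family behind each warning, so check on your own slides.

1. Take the highest-ratio family and three highly or moderately abundant ones near 1. Count your largest families as candidates, accepting that they could be scattered or label all centromeres.
2. Map them in all ten frogs.
3. Compare location and brightness against the C-bands, trusting Z–W differences that recur across animals.

For further biased probes, start with the most abundant female-biased and male-biased families. Retain rare ones with ratios of 2 or more, or no male reads. They yield W-only signals in a ZW fish but remain unproven in frogs.

If only the biased probe succeeds, pursue biased families next. If an unbiased one succeeds or the leader is autosomal, choose a good share of the last four by abundance alone.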